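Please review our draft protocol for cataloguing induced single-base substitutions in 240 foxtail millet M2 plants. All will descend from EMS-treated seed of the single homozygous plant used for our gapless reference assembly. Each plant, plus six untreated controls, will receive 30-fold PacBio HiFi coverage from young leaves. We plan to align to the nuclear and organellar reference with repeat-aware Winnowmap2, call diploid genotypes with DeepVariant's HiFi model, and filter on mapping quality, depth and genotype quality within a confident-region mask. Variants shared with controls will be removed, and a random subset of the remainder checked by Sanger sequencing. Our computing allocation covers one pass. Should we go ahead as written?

The expected signal sets the scale. Foxtail millet has a genome of roughly 430 Mb, so a typical EMS density of one substitution per few hundred kilobases would give one to a few thousand per plant. The actual yield depends on dose, but spontaneous mutation adds only a handful per generation. Because every plant descends from the homozygous reference individual, background polymorphism should also be slight, and residual assembly errors will appear in the controls and be removed.

About two thirds of the induced variants carried by an M2 plant will be heterozygous, so missed alleles deserve a check. At 30-fold coverage, each allele receives about fifteen reads, and random sampling leaves it with fewer than five at only about one site in a thousand. False calls require the opposite accident, with many reads agreeing on the same wrong base. HiFi errors are infrequent and mostly homopolymer indels, so they should contribute little to a filtered substitution catalogue. The random Sanger subset would expose any substantial excess.

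Mismapping could produce consistent false alleles, particularly because leaves contain abundant plastid DNA. However, reads of around 15 kb span most repeats and organellar insertions, the organellar genomes are in the reference, and the mask and mapping filters exclude the long arrays that remain ambiguous. Those exclusions limit the territory surveyed without compromising calls within it.

Chimerism would dilute mutant alleles in M1 tissue, but each M2 plant develops from one zygote, so its inherited mutations occur in about half or all of the reads. Siblings may share real mutations, and these survive because only variants shared with untreated controls are subtracted. Coincidence between an induced mutation and a control variant is negligible across hundreds of megabases.

None of these effects is likely to approach the induced signal or force a second computing pass. The protocol should go ahead as written.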